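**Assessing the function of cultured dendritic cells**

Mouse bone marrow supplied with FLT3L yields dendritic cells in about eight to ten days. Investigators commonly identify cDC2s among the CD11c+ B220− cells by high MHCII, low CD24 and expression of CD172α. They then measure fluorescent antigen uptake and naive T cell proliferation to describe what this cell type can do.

A quick analysis would credit one cell type with both avid uptake and strong priming, although these probably belong to different cells. Around half this population can be CD115+ CX3CR1+ DC-lineage precursors, which gather much antigen but stimulate T cells weakly. Stain for both markers in the cold and isolate cells lacking both as cDC2s. Next, separate these into mature CD83+ and immature CD83− cells. Assay them alongside the precursors, expecting modest uptake and strong priming from cDC2s. Measure the proportions yourself, as the estimate derives from one laboratory.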